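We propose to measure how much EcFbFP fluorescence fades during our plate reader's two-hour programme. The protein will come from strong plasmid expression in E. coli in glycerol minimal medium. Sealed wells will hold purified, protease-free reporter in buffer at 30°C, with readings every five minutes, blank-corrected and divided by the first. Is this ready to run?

Review. Evaporation is the obvious objection, and sealing the wells answers it.

I also considered whether hidden biological turnover could shape the curve, since any level reflects both addition and removal. At repaired yeast DNA breaks, for instance, a mark on new histones fails to build up, probably because enzymes keep erasing it. Similarly, EcFbFP fluorescence/OD sinks in cultures like your source culture despite steady promoter activity, partly from proteolysis and perhaps because new protein lacks flavin while growth dilutes the old.

Those processes require proteases, or continuing synthesis and growth, and your wells have none. Any protein that emerges from purification dark is already allowed for by dividing by the first reading. Run the programme as written, and report any decline as fading under those reading conditions.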